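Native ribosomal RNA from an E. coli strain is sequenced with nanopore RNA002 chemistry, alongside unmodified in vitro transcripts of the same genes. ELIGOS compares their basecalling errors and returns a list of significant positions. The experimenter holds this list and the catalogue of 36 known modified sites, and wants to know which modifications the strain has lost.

A modification is called only if it adds enough basecalling errors, which depends on its surroundings as well as its chemistry. Identical modifications can therefore differ in visibility, and absence is informative only where wild type gives a call. Normally, m6A1618, all three m5C sites and m4Cm1402 give none, so they remain undetermined. Since 23S m6A2030 normally does, its absence at good coverage suggests reduced RlmJ methylation. It follows that you should subtract your calls from the wild-type calls instead of the catalogue. Results between labs are mixed, so check this pattern in an identically processed parent.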